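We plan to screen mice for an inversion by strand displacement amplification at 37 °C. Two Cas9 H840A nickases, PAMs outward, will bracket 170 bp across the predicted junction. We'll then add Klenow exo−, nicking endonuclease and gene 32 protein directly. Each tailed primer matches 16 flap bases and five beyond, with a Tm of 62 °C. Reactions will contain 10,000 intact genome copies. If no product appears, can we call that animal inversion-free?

Too little template is the usual fear with a negative, but 10,000 copies is ample for a method that detects tens to hundreds.

I'm more concerned that each new strand must travel toward a site where you have parked a protein. A polymerase that can't push past such an obstacle leaves a shortened copy, and any primer aimed at the missing end has nothing to hold. The first round succeeds, but the copies are never copied.

In your tube, Cas9 probably stays bound and halts Klenow at the inner edge of the opposite protospacer. The second primer then finds just five of its 21 matching bases, in a mixture where gene 32 protein weakens pairing further. The roadblock is an inference, but primers like these can start linear copying without ever going exponential. A carrier could give a blank tube, and you would drop it from the colony.

So you could conclude nothing until the primers are redesigned. The 3′ overhang, meaning the part beyond the flap, needs a nearest-neighbor Tm above 50 °C by itself. Keep the nicking-site tail and the 16 flap bases, whose Tm matters little, and lengthen each primer inward until the overhang alone passes that empirical threshold. Expect this to take 15–25 bases. Then score an animal as negative only in a run where DNA known to carry the junction amplifies at the same copy number.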